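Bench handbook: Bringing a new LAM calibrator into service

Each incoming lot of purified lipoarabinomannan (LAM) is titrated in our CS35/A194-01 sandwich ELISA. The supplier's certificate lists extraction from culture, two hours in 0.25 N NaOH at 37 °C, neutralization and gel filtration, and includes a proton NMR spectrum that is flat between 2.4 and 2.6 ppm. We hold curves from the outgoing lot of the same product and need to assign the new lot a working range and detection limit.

1. Dilute the calibrator directly into PBS without pretreatment. Mild base is useful for native LAM, whose succinate and other esters probably conceal terminal epitopes from this antibody pair. This product has already been through alkali, and its spectrum lacks the succinate signals. Repeating that treatment would only add handling losses.
2. Coat wells with CS35 at 10 µg/mL and block with 1% BSA. The usual capture format suits this material because it does not rely on anchor fatty acids to hold antigen on the plastic.
3. Run both lots in twofold steps over the established range on one plate, so that plate variation cannot pass for a lot difference. Add dilutions if a baseline or plateau is missing.
4. Allow 90 minutes at room temperature, wash, and apply biotinylated A194-01 at 250 ng/mL and then streptavidin-HRP. Unchanged conditions keep earlier records comparable.
5. Fit the curves to assign the working range. Read the detection limit at the blank mean plus three standard deviations, because curve position alone does not account for background noise.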